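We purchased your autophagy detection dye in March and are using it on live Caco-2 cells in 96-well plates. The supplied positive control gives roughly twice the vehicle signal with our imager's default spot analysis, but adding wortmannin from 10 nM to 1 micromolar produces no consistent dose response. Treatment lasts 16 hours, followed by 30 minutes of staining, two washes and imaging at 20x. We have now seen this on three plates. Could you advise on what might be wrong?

The likeliest cause is that wortmannin is not lasting through your 16-hour treatment, as it breaks down quickly in culture medium. Prolonged PI3K inhibition can also promote autophagy by lowering Akt and mTOR activity, further confusing the response.

We suggest pretreating with fresh wortmannin at your current doses for 30 to 60 minutes, then starving in EBSS for two to four hours with the inhibitor present. Include vehicle and starvation-only wells, each with and without 100 nM bafilomycin A1 if you can check flux by LC3-II blot. If you need 16 hours, try a selective VPS34 inhibitor such as SAR405 at around 1 micromolar.

Wortmannin should lower the signal, so it needs to be tested against an inducer, because basal signal leaves little to suppress. If your positive control includes chloroquine, some staining may reflect swollen lysosomes, which wortmannin may not reduce.

A twofold window is also narrow for a dose response. Check the spot overlays on your existing images, adjust size and threshold using the controls, and try total spot intensity per cell. If the dye gathers in one or two large spots, measure total spot area per cell and the spot-to-cytoplasm intensity ratio. Such spots may shrink and dim without disappearing, so counts could miss partial inhibition even when the positive control works. Use cells at 50 to 70% confluence, as dense Caco-2 cultures are hard to segment, and image promptly after washing.

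If LC3 responds to wortmannin but the dye does not, please send us the lot number, plate map and a few raw images.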